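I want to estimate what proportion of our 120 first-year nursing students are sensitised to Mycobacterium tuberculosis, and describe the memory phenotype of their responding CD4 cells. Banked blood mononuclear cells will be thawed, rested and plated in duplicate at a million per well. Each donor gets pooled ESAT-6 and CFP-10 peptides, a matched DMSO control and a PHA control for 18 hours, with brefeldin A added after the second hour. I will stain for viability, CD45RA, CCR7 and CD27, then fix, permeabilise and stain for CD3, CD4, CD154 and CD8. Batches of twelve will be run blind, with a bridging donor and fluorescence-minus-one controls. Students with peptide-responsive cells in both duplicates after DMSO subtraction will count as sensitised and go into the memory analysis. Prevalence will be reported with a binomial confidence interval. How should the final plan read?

My peptides are absent from BCG, so vaccination should not inflate the estimate. DMSO effects are matched in the control, and PHA will expose samples that thawed badly, although a strong PHA response says little about my ability to see rare cells. Brefeldin A keeps new CD154 from reaching the surface, but I stain after permeabilisation, so that is fine. The memory markers go on before fixation can damage their epitopes.

CD154 itself is the weak point. Besides marking recent antigen recognition, it is present at low levels in some unstimulated CD4 cells, including as intracellular stores. Permeabilisation exposes these, and sixteen hours of brefeldin may add to them. If I acquire 150,000 CD4 cells per well, a background of 0.05% would give 75 events, while a modest true response might add only 30. I do not know my actual background, but it could easily rival the signal.

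Subtraction removes the average background and leaves the noise. If any positive remainder counts, an unsensitised student could pass in both duplicates a quarter to a third of the time. With probably few first-years truly sensitised, false positives could dominate, and the binomial interval would not show it. Findings on whether CD154 alone overcounts responders vary between labs, but I want to guard against it. Nor can subtraction tell me which individual cells were specific, so background cells would contaminate the memory profiles. Fluorescence-minus-one controls and the bridging donor address neither problem. Usefully, brefeldin also traps cytokines, so a second marker is already in the cells.

I will add IFN-γ to the intracellular stain and use CD154 and IFN-γ double-positive cells for both prevalence and phenotype, accepting that I will miss responders that make no IFN-γ. I will also fix the positivity rule before unblinding, requiring each duplicate to contain at least twenty such events at three or more times that donor's DMSO frequency. The rest stands.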